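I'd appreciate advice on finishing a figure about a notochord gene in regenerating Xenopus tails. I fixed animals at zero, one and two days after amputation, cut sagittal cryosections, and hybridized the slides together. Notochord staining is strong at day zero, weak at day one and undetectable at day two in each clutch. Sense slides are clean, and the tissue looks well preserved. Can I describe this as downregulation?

The natural first move is to compare the identically processed samples directly, and here that is right. False declines arise in whole tails, where healing covers the cut notochord and keeps reagents out. You sectioned before hybridizing, which exposed the notochord interior at every time point, so there is no reason to lengthen digestion, washes or development.

Keep your protocol. Photograph equivalent notochord regions with the same settings, score them blind to time point, and show the sense controls alongside. Report qualitative downregulation, with the transcript below detection by day two.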